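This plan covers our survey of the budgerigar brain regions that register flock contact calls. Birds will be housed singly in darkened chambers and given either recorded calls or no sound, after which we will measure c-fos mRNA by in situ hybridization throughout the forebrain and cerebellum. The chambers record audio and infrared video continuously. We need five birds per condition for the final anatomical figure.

The natural first analysis is to drop birds that vocalized and subtract the silent group from the call group. However, calls can provoke activity even in darkness, and movement induces activity genes beside the vocal nuclei. The subtraction would credit that signal to hearing.

We will therefore build the primary comparison from awake, silent, nearly motionless birds. A filmed pilot will estimate the fraction p that qualify, and we will test about 5/p per condition. Losing half of the playback birds is only a rough guess for this species, so the pilot will set the final number.

A blinded scorer will count steps, hops, climbing and wing movements during the session and the hour before. We will fix a cutoff from resting controls before examining tissue, apply it to both conditions and report exclusions, which may favor less responsive birds.

Movers will be processed separately. Signal confined to them will be labeled movement-associated, while an excess in still listeners over still controls will be labeled hearing-responsive. A region may respond to both hearing and movement.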